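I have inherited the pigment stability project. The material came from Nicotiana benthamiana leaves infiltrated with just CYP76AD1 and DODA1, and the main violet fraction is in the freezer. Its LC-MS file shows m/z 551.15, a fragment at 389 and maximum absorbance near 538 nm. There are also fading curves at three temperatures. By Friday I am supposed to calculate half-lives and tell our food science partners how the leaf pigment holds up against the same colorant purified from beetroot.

A quick report would call this "leaf betanin" and blame any difference in fading on its source, when I am probably comparing two compounds. We supplied no glucosyltransferase, so the leaf chose where the glucose went. I should expect mainly gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6, whereas betanin carries its sugar at position 5. Both give 551, lose glucose to 389 and absorb near 538 nm, so nothing in my file decides it.

Before labeling any curves, I need betanin from beetroot and gomphrenin I from Gomphrena globosa flowers. I will run both on C18, starting with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and confirm that they separate. Then I will compare our fraction's retention time and spike it with each standard separately. The right one should enlarge the peak without splitting it.

The evidence for gomphrenin I is limited, so those injections determine the label. If our partners need leaf-made betanin, we must infiltrate again with a 5-O-glucosyltransferase included.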